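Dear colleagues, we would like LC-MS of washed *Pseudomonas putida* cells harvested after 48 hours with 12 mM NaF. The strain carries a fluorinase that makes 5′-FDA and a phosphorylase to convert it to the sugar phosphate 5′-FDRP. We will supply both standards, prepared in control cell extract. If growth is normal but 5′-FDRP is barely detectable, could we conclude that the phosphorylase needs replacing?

Most people would first suspect that the extract suppresses the signal, but your matrix-matched standards account for that.

Our concern is that material gets discarded before anything is counted. If the target preferentially goes with it, scarcity is created by the procedure. In population genetics, dropping sites that weren't read in nearly every genome makes populations look too uniform, because variable sites drop out most. Your harvest drops everything extracellular, so you could replace an enzyme that works perfectly well.

Indeed, with this host and treatment, most 5′-FDRP accumulates in the medium, although one would expect its charge to trap it. Normal growth can coexist with fluoride-associated membrane damage, but leakage has not been distinguished from export. A nearly empty pellet is thus what a working strain gives.

Please send supernatants and washes with their volumes, plus extra pellets spiked before extraction. Include control spent medium so that we can prepare submicromolar standards in it. Postpone any decision about the phosphorylase until we have the recovery-corrected sum of all three fractions.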